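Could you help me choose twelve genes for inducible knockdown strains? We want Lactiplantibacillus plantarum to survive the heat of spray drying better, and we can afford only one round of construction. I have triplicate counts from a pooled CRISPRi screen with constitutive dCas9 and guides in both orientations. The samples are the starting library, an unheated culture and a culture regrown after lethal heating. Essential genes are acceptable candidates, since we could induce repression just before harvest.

The usual approach is to rank genes by their strong coding-strand guides and discard the rest, but that could remove your best candidates. Under constitutive dCas9, strong guides against ribosomal genes drop out before heating. Template-strand guides persist, and these genes are so dosage-sensitive that mild repression still matters. Such partial loss of function is also what you want in your finished strains.

Begin by separating the guides by strand, and never average across the two sets. Take your null only from non-targeting or neutral intergenic guides. Convert counts to frequencies, then calculate log2(unheated/starting) for baseline fitness and log2(heated/unheated) for heat response.

Set a count threshold where your replicates stop agreeing. Use coding-strand guides for genes that retain at least two above it in the unheated sample. For essential genes whose strong guides are gone, use the template-strand guides and flag those scores. Leave flat results unresolved, since the knockdown may have been insufficient.

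Average each gene's selected guides and compute Z = (gene mean − null mean)/null standard deviation. Run Mann-Whitney tests against the null guides with a multiple-testing correction.

Before choosing anything, plot the template-strand responses by functional class. Most will be neutral, which can conceal a collective rise among ribosomal genes. I predict that rise, although the direct evidence concerns antibiotics in one species, so you must measure it for heat. Do not extend the prediction to all essential genes, because cell wall and replication knockdowns often sensitize cells.

If the rise appears, give several of your twelve places to translation genes. Favor those that are last in their operons and show a modest baseline cost, which supports real knockdown. Titrate induction to about 50–90% of control fitness without heat. Finally, count colonies before and after heating, because extra doublings in the unheated pool can make slow growers look protected.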